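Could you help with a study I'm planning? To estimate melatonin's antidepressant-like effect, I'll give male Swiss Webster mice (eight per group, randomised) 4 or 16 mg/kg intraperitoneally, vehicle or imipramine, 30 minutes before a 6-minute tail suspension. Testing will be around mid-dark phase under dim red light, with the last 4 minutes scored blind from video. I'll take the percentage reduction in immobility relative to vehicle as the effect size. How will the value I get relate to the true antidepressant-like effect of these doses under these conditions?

Let's start with what the video records, which is the time a suspended mouse spends not moving. Anything that makes it move more can look antidepressant-like. If melatonin had no such effect but were a stimulant, we would still see immobility fall, and imipramine working properly would not expose the mistake.

How much stimulation would we need? Taking a rough vehicle value of 150 immobile seconds out of 240, a 25% reduction means nearly 40 extra seconds of struggling. Amphetamine-like drugs can do that, but melatonin at 4 or 16 mg/kg generally leaves locomotion unchanged or lowers it. Mice are more active in the middle of the dark phase, but so are our vehicle controls. Without an antidepressant-like effect, we would therefore expect the melatonin groups to sit near vehicle.

Now we turn it around and ask whether sedation could hide a real signal. That is the more plausible direction, but marked motor impairment generally takes higher doses, so any masking should be small and mostly confined to 16 mg/kg. An open-field test at the same dose and time could document this, though we have no strong reason to expect it to change the reading. At 30 minutes, injected melatonin has reached the brain and should still be well above physiological levels.

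So the percentage reduction should be a fair estimate of the true antidepressant-like effect of these doses under these conditions, with no substantial systematic inflation or masking expected. With eight mice per group, it may land noticeably above or below the true value through sampling variation, and it applies to acute tail suspension in these males at this time of night.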